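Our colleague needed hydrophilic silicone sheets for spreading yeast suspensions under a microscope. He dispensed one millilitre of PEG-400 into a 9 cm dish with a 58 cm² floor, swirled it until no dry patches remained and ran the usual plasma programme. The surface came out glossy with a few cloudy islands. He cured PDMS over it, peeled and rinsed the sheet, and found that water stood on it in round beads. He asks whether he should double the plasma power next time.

He should reduce the liquid before touching the power. Complete coverage seems sufficient because plasma acts at the surface, but his millilitre stood about 170 μm deep, some six times the required 20–30 μm. Cloudy islands indicate an unclosed skin, as expected beyond about 50 μm. The likely explanation, though it has not been seen directly, is that the buckled skin breaks and sinks unless its troughs sit on the dish.

For the repeat, he should make the empty dish wettable with Ar/O2 plasma and record its weight. He should add about 6 g of PEG, turn the opening downward at about 35° and allow an hour of draining under vacuum. A second weighing should show 0.13–0.20 g remaining. Dividing that mass by 1.123 g/cm³ and by 58 cm², then multiplying by 10,000, gives micrometres, with some overestimate from wet walls. A heavier dish needs more draining.

He can then run the same programme and cast once he obtains a continuous matte skin. Angles of 0–20° across the rinsed sheet would confirm the repair.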